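A biochemist would naturally assume that a spin which pellets clusters of the enzyme CaMKII alpha will also pellet those of its beta form. Yet most beta clusters stay suspended, probably being smaller or looser, until ultracentrifuged. Conditions borrowed from a strong performer can make "less" read as "none".

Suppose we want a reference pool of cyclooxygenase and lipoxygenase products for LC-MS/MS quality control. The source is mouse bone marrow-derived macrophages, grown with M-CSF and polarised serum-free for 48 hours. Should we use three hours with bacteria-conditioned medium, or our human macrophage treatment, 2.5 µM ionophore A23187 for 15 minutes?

The second option was established on another target, and a less responsive one may stay at background despite being capable. Ionophore corresponds to the moderate spin, and the mouse cells to beta. Minor products could be missing from the pool, leaving their measurement unmonitored.

Here, however, the remedy is a different treatment. Brief ionophore can be a weak trigger in these cells, while sterile-filtered *Staphylococcus aureus*-conditioned medium can yield substantially more COX and 5-, 12- and 15-LOX products, possibly through sustained activation. Use it at 1% v/v for 3 hours at 37 °C in PBS with 1 mM calcium chloride. Laboratories report mixed results, so check induction over 1% uninoculated broth before pooling.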